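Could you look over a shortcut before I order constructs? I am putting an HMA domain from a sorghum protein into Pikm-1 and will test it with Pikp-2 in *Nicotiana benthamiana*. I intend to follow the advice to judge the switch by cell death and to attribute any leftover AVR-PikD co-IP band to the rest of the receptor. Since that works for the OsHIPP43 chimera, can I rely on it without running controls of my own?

You can rely on activation as the criterion, but you need your own controls to read it. AVR-PikD does come down with the OsHIPP43 chimera without activating it, and with Pikm-1 lacking its HMA domain. Your domain, however, could bind AVR-PikD or make the receptor autoactive.

1. Put the chimera and Pikp-2 on every leaf without effector. The OsHIPP43 chimera is autoactive with Pikm-2, and Pikp-2 is not guaranteed to keep yours quiet.
2. Order a deletion now, with CC joined directly to NB-LRR.
3. Pull down both effectors with wild type, chimera, deletion and an unrelated bait with the same tag, matching inputs. Signal with that last bait is background. If it is clean, comparable AVR-PikD bands with chimera and deletion justify your attribution. A stronger chimera band implicates your domain or a misfolded deletion.
4. Score cell death for both effectors, verify that AVR-PikD activates the wild type, and measure binding to the purified sorghum domain.

If the no-effector patches stay healthy and only your new target activates the chimera, call it switched and proceed to resistance testing.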